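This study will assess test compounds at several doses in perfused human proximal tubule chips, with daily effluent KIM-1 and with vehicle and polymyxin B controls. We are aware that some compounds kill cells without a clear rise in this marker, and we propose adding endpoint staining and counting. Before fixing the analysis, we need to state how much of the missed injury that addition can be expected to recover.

Pair counts with KIM-1 in the same chips at every dose, but claim no particular gain in detection. Counting is workable and observes death directly. It has not been shown to outperform KIM-1 at matched benzalkonium doses, because the contrast between death at about 100 nM and a flat marker at tenfold more also involves different chips and timing. That mismatch concerns the C14 compound in Nortis chips with primary cells and supplies no recovery rate for our compounds.

The chip will be the unit of analysis. After calcein AM, ethidium homodimer-1 and Hoechst 33342 staining, at least three random regions per tubule will be counted. Viability will be 100 × (nuclei − dead cells) / nuclei. Total nuclei will also be compared with vehicle, since staining misses detached cells. Inlet and effluent LC–MS/MS, with a cell-free chip, will assess exposure.

Death or cell loss without a KIM-1 rise will be scored as injury and prompt a spike-recovery test. Whatever polymyxin B does, we will report no detectable injury only for doses with both readouts negative and exposure confirmed.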